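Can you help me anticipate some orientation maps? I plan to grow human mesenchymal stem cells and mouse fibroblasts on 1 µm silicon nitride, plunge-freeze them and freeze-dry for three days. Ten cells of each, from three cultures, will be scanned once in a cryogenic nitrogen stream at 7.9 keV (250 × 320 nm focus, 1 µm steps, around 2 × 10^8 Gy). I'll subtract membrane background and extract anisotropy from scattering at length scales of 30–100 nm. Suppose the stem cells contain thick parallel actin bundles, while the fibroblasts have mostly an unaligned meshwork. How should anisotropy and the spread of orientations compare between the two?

The stem cells should show higher anisotropy and a narrower spread of orientations, with streaks of consistently oriented pixels following the bundles. The fibroblasts should show weaker anisotropy and broadly scattered orientations, perhaps with a few ordered patches at cell edges or in protrusions.

A parallel bundle concentrates its scattering perpendicular to its long axis, giving an elongated pattern whose direction persists from one scan point to the next. Your 30–100 nm window is sensitive to bundles and their internal density variations, although it will not resolve individual actin filaments. In a meshwork, the beam passes through filaments lying in many directions, so their contributions largely average into a round pattern. Where anisotropy is near zero, the fitted angle is mostly noise, which also broadens the distribution.

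The dose sounds high enough to raise the question of beam damage, but its importance depends on the length scale. Around 2 × 10^8 Gy would destroy atomic order, whereas the rough tolerance for cryogenically cooled biological material is 10^8 Gy per nanometre of feature size. That gives about 3 × 10^9 Gy at 30 nm, more than ten times your exposure. The figure is only a guide for freeze-dried cells, but the margin is comfortable, and drying removes most of the water that would generate radicals. Each position is also exposed only once, and the 1 µm step is about three to four times the focus width, so you are measuring largely fresh material. Both cell types receive the same dose, and any modest signal loss should leave the contrast between them intact.

Calculate the angular spread within each cell, or align each cell to its own dominant axis before pooling. Different stem cells will point in different directions on the membrane, and it is within each cell that their tighter alignment will be evident.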